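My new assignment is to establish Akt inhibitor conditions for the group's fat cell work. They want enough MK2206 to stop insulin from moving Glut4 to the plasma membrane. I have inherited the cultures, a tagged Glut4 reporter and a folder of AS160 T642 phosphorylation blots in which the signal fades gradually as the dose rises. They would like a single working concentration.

I can't read that concentration off these blots. A substantial band can outlast the entire translocation response, so waiting for it to disappear risks using too much drug. I'll stain surface Glut4 across doses, with and without insulin, and keep the lowest dose that leaves at most 10% of the insulin-induced rise seen in vehicle. Next I'll express Akt2-W80A, which resists MK2206, and require normal translocation at that same dose to tie the block to Akt. Other groups' findings conflict, so I'll check whether band and function really separate here.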